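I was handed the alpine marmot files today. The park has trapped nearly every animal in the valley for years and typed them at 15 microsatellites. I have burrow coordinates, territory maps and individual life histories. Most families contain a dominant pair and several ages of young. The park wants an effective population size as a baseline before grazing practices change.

All those young at home will inflate sibling frequency and pull a sibship estimate down. My instinct is to remove relatives across the whole valley, expecting Ne to rise. But in near-completely genotyped wolves, thinning past territory scale can lower it by something like 40%. That evidence is slim and the cause unsettled, so I need a marmot calibration.

I'll work one generation at a time, set a first-degree threshold by simulation, and thin pairs only within one home range. Then I'll run full-likelihood COLONY, allowing for extra-pair paternity and keeping sample size comparable to Ne. Shorter and longer distances, each with a size-matched random sample, will show how sensitive the answer is. I'll report them all.

Pack number approximates Ne in wolves, but I can't assume family number does here. Instead I'll calculate (kN − 1)/(k − 1 + V/k), with N territorial adults, and k and V the mean and variance of offspring gaining territories over completed lives. The distance that tracks this across generations will define my baseline.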